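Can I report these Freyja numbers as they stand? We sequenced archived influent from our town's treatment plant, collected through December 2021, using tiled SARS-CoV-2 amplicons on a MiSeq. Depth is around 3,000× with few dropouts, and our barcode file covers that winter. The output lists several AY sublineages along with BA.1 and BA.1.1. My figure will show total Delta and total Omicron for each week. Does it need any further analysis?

Best answer: Your Freyja run is suitable. One barcode per lineage becomes unreliable when you split close relatives, because circulating genomes carry extra mutations that can make them resemble a neighbor. That calls for fitting individual genomes from the full tree before summing. Your figure, however, compares all of Delta with all of Omicron, and dozens of mutations separate them. Any abundance swapped between BA.1 and BA.1.1 stays inside the Omicron total, and the same holds within Delta. Sum each group, counting the AY lineages as Delta, and plot the totals with the usual bootstrap intervals.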